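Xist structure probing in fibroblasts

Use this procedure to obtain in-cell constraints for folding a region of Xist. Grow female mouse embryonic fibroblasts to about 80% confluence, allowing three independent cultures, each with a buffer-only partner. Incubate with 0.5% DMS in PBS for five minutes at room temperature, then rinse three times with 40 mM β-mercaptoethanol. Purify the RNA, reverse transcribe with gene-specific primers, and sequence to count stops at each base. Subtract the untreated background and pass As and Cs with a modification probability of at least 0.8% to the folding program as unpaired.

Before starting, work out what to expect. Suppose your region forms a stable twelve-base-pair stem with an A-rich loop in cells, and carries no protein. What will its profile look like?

DMS methylates adenine N1 and cytosine N3, which are shielded by Watson–Crick pairing and exposed in an ordinary loop. The buffer partner undergoes the same purification and reverse transcription, so spontaneous stops at the hairpin should largely cancel. What differs is the DMS exposure, whose side effects would not cancel.

The main concern is that the dose could create accessibility, with one methylation loosening the stem and inviting others. At roughly 50 mM for five minutes at room temperature, however, modification is likely to be around a few percent or less per exposed base, and much lower at paired bases. Most copies of a hairpin this small will receive no hit or one, and a loop hit will rarely open twelve stable pairs. Dose will affect peak heights and which marginal bases pass 0.8%, but is unlikely to reverse the contrast.

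Leftover DMS could also label the stem once it is denatured during extraction. Although 40 mM β-mercaptoethanol is not a large excess by concentration, three rinses both remove and consume the reagent, so little should remain.

The expected profile is a cluster of reactive loop adenines between two stretches of near-background signal. The cDNAs end one nucleotide 3′ of the modified bases and should be assigned accordingly. Most exposed loop As and Cs should pass the threshold, although stacked ones may fall short and the terminal stem pairs may react weakly through fraying. Gs and Us are uninformative. The resulting constraints should be consistent with the correct stem-loop.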